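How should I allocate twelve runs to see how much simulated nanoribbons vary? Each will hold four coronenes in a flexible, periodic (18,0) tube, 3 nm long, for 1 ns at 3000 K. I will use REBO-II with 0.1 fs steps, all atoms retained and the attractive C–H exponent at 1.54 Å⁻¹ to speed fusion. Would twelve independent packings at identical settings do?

Correlated replicates would be the common objection, but your independent packings answer it. You are also committing every run to one artificially accelerated setting. That can waste a whole batch if the acceleration is so strong that a competing product takes over.

In this system, the takeover requires C–H bonds weak enough to leave the edges uncapped, so that carbon curls into cages or inner tubes. Reducing the standard 4.53 eV by 1 eV or more would probably do it. Your exponent gives about 3.8 eV, inside the ribbon window, and works for fused rings at this loading, diameter, temperature and duration.

Go ahead with all twelve. Minimize each product, treat each packing as one replicate, and report the mean and spread of hexagon count, nonplanarity and bound hydrogen per guest carbon.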